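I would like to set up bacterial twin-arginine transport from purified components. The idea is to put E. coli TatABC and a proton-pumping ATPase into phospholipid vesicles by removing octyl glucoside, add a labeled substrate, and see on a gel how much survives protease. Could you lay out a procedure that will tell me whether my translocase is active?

Begin by obtaining purified MPIase, a glycolipid of the E. coli membrane. The vesicles you describe are essentially inactive without it, however good the protein is. Even extracts of active membranes fail to provide enough. With it, expect transport near the low level seen in inverted membrane vesicles.

1. Solubilize 13 mg of E. coli phospholipids in 5% octyl glucoside and stir with 200 mg of Bio-Beads.
2. Add 1 µM Bacillus PS3 F0F1, 100 µg of TatB, 100 µg of TatC and either 100 or 1,000 µg of TatA. The higher amount gives only a slight benefit.
3. Mix at 4°C for at least three hours, take out the beads and pellet the vesicles.
4. Supply the MPIase, which is the step that decides success. Resuspend the proteoliposomes and mix them 4:1 with liposomes carrying enough MPIase and diacylglycerol to make each 5% of the final phospholipid. Perform three cycles of freezing, thawing and sonication, and extrude through 0.4 µm pores.
5. Make a parallel fusion with diacylglycerol but no MPIase. It will remain inactive and serves as a negative control.
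6. Incubate the vesicles for 45 minutes at 37°C with labeled SufI precursor, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system. You can instead translate the labeled substrate in their presence. Include reactions with a twin-lysine signal, with a protonophore and without TatABC.
7. Treat with 0.5 mg/mL proteinase K for 20 minutes at 25°C. Digest a duplicate with detergent present, then stop the protease and run the gel.
8. Quantify all protected SufI against input, including the full-length band. Transported substrate can retain its signal peptide, so looking only for mature protein can hide real activity.

Call the translocase active if the MPIase vesicles protect more SufI than the negative controls and detergent abolishes that protection.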